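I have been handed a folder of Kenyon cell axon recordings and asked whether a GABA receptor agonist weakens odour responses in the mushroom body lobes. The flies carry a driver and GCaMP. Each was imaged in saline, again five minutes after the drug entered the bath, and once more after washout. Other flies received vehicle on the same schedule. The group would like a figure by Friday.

My first thought is whether I can trust the axons. They become misleading when neurons have spent days expressing a channel such as NaChBac. Calcium in the processes can then return to normal, probably through local compensation, although firing has almost stopped. For that experiment I would want spike counts against injected current on the day of behavioural testing, or failing that, cell-body imaging.

These flies have no added channel, however, and they met the drug five minutes before the measurement. There has been no prolonged disturbance to adapt to. The lobe recordings suit the question, so I will analyse them in the ordinary way.

I will correct motion, draw one lobe region per fly, subtract background and calculate ΔF/F against the pre-odour baseline. Using the same response window throughout, I will take each fly's drug-minus-saline difference and compare those differences with the vehicle group's. That allows for bleaching and habituation, while washout will show whether any effect reverses. Friday's figure will contain mean traces and paired points for every fly.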